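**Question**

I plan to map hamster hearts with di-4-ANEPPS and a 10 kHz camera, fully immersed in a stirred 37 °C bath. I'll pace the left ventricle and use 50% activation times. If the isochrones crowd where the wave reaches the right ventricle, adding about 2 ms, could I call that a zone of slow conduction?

**Best answer**

Most people would suspect local cooling, but your bath makes that unlikely. Consider instead that each pixel looks into a wall and possibly beyond it. Things that a method can't separate get reported under one name, much as RNA from virus particles is listed as vesicle cargo when the two sediment together.

Here, "right ventricle" may include septum. In mice paced this way, right ventricular upstrokes often end in a slow second phase, probably septal, that makes 50% times about 2 ms late. Hamsters and your optics may differ, but your whole slow zone could arise like that.

To find out, map upstroke shapes with minimal filtering, and see whether two-phase traces begin where the isochrones crowd. Then redraw the map from derivative peaks, checking that they lie on the first fast phase. Crowding from this artifact should ease, though in mice about half the error remains. Before claiming slow conduction, confirm the delay with unipolar electrograms on either side of the zone.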